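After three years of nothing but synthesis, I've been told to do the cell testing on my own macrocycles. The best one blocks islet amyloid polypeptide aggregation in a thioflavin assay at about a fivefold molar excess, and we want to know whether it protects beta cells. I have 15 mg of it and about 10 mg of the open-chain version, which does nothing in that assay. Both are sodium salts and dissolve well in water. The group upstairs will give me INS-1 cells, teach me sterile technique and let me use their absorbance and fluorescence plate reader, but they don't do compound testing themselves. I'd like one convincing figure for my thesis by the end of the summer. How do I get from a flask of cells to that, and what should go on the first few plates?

Aim for one graph of viability against macrocycle concentration in IAPP-treated cells, with the open-chain compound alongside. You have plenty of both.

1. Spend two weeks learning the cells and freezing backups. Use the group's medium, including its 2-mercaptoethanol.

2. Establish toxicity on plate one. Seed about 20,000 cells per well in 96-well plates, filling edge wells with PBS. Next day, add 2.5 to 40 µM human IAPP. After 24 hours, read viability with resazurin (560/590 nm), and choose a dose giving roughly 50%.

3. Test each compound alone on plate two, up to ten times that concentration. Use sterile-filtered, neutral stocks, and include cell-free wells to catch dye interference. An inactive analogue can be the more toxic one, though yours may be fine, so find each compound's highest dose that keeps 90% of vehicle viability.

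4. Test rescue on plate three with 0.5, 1, 2, 5 and 10 equivalents, omitting toxic doses. Premix with fresh IAPP, and include vehicle, IAPP-only and detergent-killed wells, all in triplicate. Compare the compounds at equal, nontoxic doses, since a toxic control exaggerates the ring's advantage. Judge higher macrocycle doses against IAPP alone.

5. Repeat on three separate days and plot each day's mean. Confirm the best dose with a live/dead stain.

Reproducible IAPP toxicity is the hard part. Buy one lot of amidated, disulfide-bridged peptide, aliquot from HFIP, lyophilize and dissolve just before use, since mature fibrils are less toxic. If killing or rescue is weak, try 1% serum, because serum proteins can bind both peptide and compound. Repeat plates one and two if you change the serum.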